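A label is only known to be exclusive where somebody has looked. I have met two examples this week.

A supposedly brain-specific genetic driver in flies can also reach the nerve cord. Activating the labelled neurons raises sleep and later lowers it, which resembles a rebound, but the drop probably comes from cord cells.

In mouse colon, the standard surface markers for dendritic cells also admit unusual macrophages. The count rises, and dendritic cells are credited with macrophage behaviour, until two further markers, CD14 and CD26, separate them.

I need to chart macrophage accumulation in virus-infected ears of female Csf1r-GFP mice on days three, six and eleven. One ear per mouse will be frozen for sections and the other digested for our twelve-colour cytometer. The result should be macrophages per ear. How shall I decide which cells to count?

I would be taking standard identifiers into a changing population, where unexamined cells may share them and join the total. Here the counterpart of those cord neurons and colon macrophages is known: Ly6G+ cells, probably not from monocytes, that combine GFP, F4/80, CD68 and a mononuclear appearance. They follow the monocytes, so day eleven would be most inflated.

Those four features and late arrival therefore cannot define my count. I'll gate CD11b+ singlets lacking CD19, CD90 and NK1.1, then split them by Ly6C and Ly6G (clone 1A8) before examining macrophage markers. The Ly6G− share will be my upper bound, with separate CX3CR1 reporter mice to check doubtful populations.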